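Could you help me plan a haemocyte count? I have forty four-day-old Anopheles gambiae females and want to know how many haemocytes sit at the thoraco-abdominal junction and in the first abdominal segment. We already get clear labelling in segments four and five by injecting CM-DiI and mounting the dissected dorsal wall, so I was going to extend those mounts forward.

Count this region before you cut anything. Dissection disrupts the neighbouring flight muscle, which then takes up CM-DiI and hides haemocytes with its fluorescence, so your mounts would undercount. Do not rely on fixation or rinsing to prevent this.

Inject away from the junction and incubate the live females for 20 minutes at 27°C. Cold-anaesthetise each one and restrain her whole, dorsal side up, with the wings aside and the thorax uncompressed. Promptly count through the dorsal cuticle within fixed boundaries. You may still miss cells lying deep or beneath dark cuticle.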